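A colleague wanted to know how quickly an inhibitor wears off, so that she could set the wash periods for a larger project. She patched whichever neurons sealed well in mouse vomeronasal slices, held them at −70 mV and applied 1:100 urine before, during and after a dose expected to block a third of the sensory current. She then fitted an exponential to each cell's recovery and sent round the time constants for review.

The telling detail is urine at −70 mV, which evokes only 2–4 pA. The recovering portion is about 1 pA, so these fits largely describe noise. She should repeat the work with 10 nM 17β-estradiol 3,17-disulfate (E1050), screening apical neurons for the uncommon responders and planning on about 500 pA. A one-third block then leaves over 150 pA of recovery to follow. That amplitude is not widely replicated, so she should first check its size and stability in vehicle, then fit 1 − I(t)/I(control) within each cell.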